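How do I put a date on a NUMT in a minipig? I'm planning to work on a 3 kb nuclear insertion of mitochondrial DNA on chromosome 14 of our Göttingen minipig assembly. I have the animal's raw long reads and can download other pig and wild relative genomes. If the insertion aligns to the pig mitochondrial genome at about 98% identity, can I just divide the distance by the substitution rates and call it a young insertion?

First find out whether other assemblies give the same 98%. In some pig assemblies, certain NUMTs are about 2% diverged from mitochondrial DNA although most assemblies put them near 10%. That makes them look roughly five times younger. Most likely, assembly or error correction writes true mitochondrial sequence over them, though a real difference between animals remains possible.

1. Find your locus by its nuclear flanks in many assemblies, ideally from different pipelines. Don't stop at two or three, because outliers can agree.

2. Align every copy to the same mitochondrial genome. If identities agree, as they do for most shared pig NUMTs, move on to dating.

3. If yours is several points higher, or few assemblies contain it, build a consensus from your raw long reads that run from unique flanks into the insertion. The flanks ensure that the reads are nuclear. If the consensus is more diverged than the assembly, start by trying to date the consensus. If it matches, accept the sequence as real, but don't date from an outlier alone, since every copy descends from one event.

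4. If no reads qualify, prefer the lower identity shared by many assemblies, or label a lone value unverified.

5. Bracket the age by which related species share the insertion, remembering that fragmented assemblies can miss it.

6. Use alignments longer than 150 bp, excluding the control region. For an insertion up to 10 million years old and above 80% identity, reconstruct the group's ancestral mitochondrial genome. Among sites where ancestral and modern sequences differ, find the fraction f where the NUMT matches the modern base. The age is (1 − f) × T, with T the ancestor's age.

7. Otherwise use K/(Vmt + Vnuc), where K is the Kimura distance to mitochondrial DNA, Vmt is that segment's mitochondrial rate, and Vnuc is about 2.2 × 10⁻⁹ per site per year.

Pig dates often miss their brackets, so give both in your report.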